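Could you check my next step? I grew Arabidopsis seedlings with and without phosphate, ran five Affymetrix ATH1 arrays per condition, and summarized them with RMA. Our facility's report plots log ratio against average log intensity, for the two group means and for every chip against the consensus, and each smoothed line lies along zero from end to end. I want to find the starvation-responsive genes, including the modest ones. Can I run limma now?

Yes, go ahead. RMA sometimes leaves intensity-dependent skew, especially when far more genes move in one direction than the other, and that can make many unchanged genes significant. It appears as a tilt or bend in exactly the plots your facility made, and would call for lowess correction fitted to a globally rank-invariant gene set. Your lines are flat, both between groups and chip by chip, so there is nothing for that correction to remove. Fit limma to the RMA values as they stand, control the false discovery rate, and report the fold changes.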